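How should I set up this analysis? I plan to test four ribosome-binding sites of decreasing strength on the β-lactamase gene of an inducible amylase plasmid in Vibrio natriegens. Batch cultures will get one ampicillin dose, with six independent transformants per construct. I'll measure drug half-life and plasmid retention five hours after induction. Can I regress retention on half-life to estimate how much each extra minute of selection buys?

Pseudoreplication is the standard objection, but your independent transformants take care of that.

The harder problem is that the dial you turn to move your predictor moves something else too. When two quantities shift in step, a regression assigns the effect of both to whichever you measured, and the fit can look excellent.

Each weaker site should both prolong the ampicillin and lower the cost of making the marker. Your slope could therefore greatly overstate the value of selection. In induced E. coli T7 cultures, weakening β-lactamase can improve retention just as much when ampicillin is left out, probably by reducing burden. For Vibrio that is only a suspicion, but you can test it.

Before crediting selection, grow every construct with and without ampicillin, induced and uninduced. Sample at induction, every hour or two, and overnight, scoring retention on plates that kill the host while letting every construct grow fully. Calculate each variant's gain over the strongest site in each medium, and make the construct-by-antibiotic interaction your main analysis. Gains that shrink without drug support a role for selection, which you should check against the directly measured time above the host's minimum inhibitory concentration. If the gains match, drop the regression and report half-life as a separate finding.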